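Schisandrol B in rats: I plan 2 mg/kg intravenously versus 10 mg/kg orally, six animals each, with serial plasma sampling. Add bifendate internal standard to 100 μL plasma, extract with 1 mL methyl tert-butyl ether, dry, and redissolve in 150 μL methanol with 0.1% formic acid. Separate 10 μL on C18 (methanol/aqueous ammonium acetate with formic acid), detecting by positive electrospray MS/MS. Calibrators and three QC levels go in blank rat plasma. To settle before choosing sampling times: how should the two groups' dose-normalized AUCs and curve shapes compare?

Let's ride along with a Schisandrol B molecule. Injected, it starts in plasma and, being lipophilic, moves into tissues within minutes. Swallowed, it must dissolve, leave the stomach and survive intestinal and hepatic metabolism, so it arrives later and some never arrives. The larger oral dose could saturate metabolism, but reversing the AUC ranking would require clearance to fall enough to outweigh those losses, which seems unlikely at 10 mg/kg.

Once sampled, our neutral molecule enters the ether, leaving salts, proteins and much of the phospholipid behind. Could remaining material suppress its ionization? Somewhat, and bifendate may not track that exactly. However, C18 separates it further, and plasma calibrators experience essentially the same suppression. We would need a large difference between groups, roughly twofold if bioavailability were 50%, and that is unlikely after this cleanup.

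We should expect a lower dose-normalized oral AUC, with the oral-to-intravenous ratio estimating bioavailability. The intravenous curve should fall quickly and then more slowly, while the oral curve rises to a lower, broader dose-normalized peak, with a similar terminal slope unless absorption is slow. We can sample intravenously from 2 minutes, and both groups at 5, 15 and 30 minutes and 1, 2, 4, 6, 8, 12 and 24 hours.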